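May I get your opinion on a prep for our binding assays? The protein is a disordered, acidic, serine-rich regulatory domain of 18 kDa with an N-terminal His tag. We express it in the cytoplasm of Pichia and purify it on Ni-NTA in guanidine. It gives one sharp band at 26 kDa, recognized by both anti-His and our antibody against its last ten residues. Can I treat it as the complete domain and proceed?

Yes, go ahead. A high band can conceal a tagless fragment when yeast secretes a disordered protein, because O-mannosylation in the secretory pathway can outweigh the length lost to proteases. Your domain is made in the cytoplasm, so it never meets that glycosylation machinery.

Acidic, disordered chains commonly run somewhat high because they bind SDS poorly, and your antibodies place both ends in the same sharp band. Record it as full length with an apparent mass of 26 kDa, exchange it into assay buffer, and use 18 kDa to calculate molarity.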